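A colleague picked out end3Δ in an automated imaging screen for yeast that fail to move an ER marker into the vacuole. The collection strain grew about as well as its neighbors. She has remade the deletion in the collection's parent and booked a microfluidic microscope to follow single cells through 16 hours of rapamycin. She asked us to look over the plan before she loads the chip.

Rebuild the experiment around acute depletion and a three-hour readout, because fresh end3Δ cells are likely to die extensively before the movie ends. An END3 null should be sick, and the collection strain's vigor suggests that it acquired a suppressor during passaging. Using the same parent does not recreate that suppressor. Loading more chambers will not help either, since dying cells can fail to deliver the marker whatever End3 does.

She should put auxin-inducible degrons on End3 and Pan1, perfuse 250 µM auxin for 90 minutes, and confirm their loss before adding 200 ng/mL rapamycin. At zero and three hours, she should count the percentage of Atg11 puncta that coincide with Atg40. A defect will flatten the roughly threefold increase expected in controls, which should include vehicle and auxin-treated cells without degrons.

The overnight booking can go to myo5Δ, which tolerates the treatment, with GFP-Atg8 cleavage checked separately for bulk autophagy. No suppressor mutation has been identified, so she should compare both end3Δ strains for temperature sensitivity and stain a small treated culture for dead cells.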